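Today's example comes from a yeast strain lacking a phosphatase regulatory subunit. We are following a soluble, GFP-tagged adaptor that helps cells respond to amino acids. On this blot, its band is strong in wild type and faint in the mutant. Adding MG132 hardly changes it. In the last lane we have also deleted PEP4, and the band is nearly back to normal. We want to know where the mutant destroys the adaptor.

Lanes like these can arise in two ways. In the first, the adaptor travels to the vacuole, and removing Pep4 leaves it there undigested. In the second, it never goes there. The vacuole recycles amino acids, so disabling its proteases may change TORC1 signaling and remove a phosphorylation that marks the adaptor for destruction elsewhere. That chain of events is untested, and we don't know how common it is. But either history could give you complete rescue.

So your most valuable move is to look at the cells. Stain wild type, the mutant, pep4Δ and the double mutant with CMAC, and measure GFP inside and outside the vacuole. A substrate spared from digestion should pile up inside.

Next, ask whether the mutant delivers it while the proteases are working. GFP is hard to digest, so delivery leaves a glowing lumen and a band near 27 kDa. Divide that band by the sum of itself and the full-length band. The fraction should climb in the mutant and fall without Pep4. Run a tagged, endocytosed transporter to prove you can detect this.

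Then compare mobility in all four extracts, with and without phosphatase. If the rescued adaptor runs faster, and phosphatase erases the difference, suspect that you have changed the signal for degradation.

Inspect individual cells from several cultures too, because a blot hides rescue confined to a subpopulation. Verify MG132 on a known proteasome substrate, and chase the double mutant with cycloheximide. If decay continues, try blocking both pathways. Keep untreated samples, since cycloheximide itself activates TORC1.

You may answer "the vacuole" when rescue comes with vacuolar accumulation and Pep4-dependent GFP release. If the adaptor returns in the cytoplasm, say that its loss depends on vacuolar proteases, perhaps indirectly, and that the site remains unknown.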